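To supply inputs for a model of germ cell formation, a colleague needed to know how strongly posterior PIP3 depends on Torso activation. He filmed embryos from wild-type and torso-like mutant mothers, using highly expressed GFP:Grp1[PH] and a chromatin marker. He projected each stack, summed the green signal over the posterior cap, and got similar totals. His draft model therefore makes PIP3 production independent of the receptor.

A highly expressed Grp1 probe can keep or broaden its polar enrichment after Torso signaling is lost, perhaps because it binds other lipids. Similar totals therefore cannot justify dropping the receptor term. He should return to the raw stacks, calculate mean membrane over mean cytoplasm for each bud, and plot embryo averages aligned on cycle 10 metaphase. The comparison belongs at metaphase, as a deficit may be invisible a few minutes before. These ratios constrain the model only in relative terms, and the approach has little validation, so a second sensor would be a useful check.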